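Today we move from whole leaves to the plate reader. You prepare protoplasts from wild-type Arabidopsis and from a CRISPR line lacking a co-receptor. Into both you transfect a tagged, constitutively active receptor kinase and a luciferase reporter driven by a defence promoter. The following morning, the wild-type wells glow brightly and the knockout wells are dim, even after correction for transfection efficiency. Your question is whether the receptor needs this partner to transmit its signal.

The light depends both on how many receptors a cell has and on how active each one is. Deleting a partner can change either, and your transfection control cannot tell you which. You may object that inactive receptors often accumulate. Kinase-dead ones do, but they still have their partners. SOBIR1 becomes more abundant when its kinase is disabled, yet scarcer when BAK1/SERK3 is silenced. We know that for one overexpressed receptor in one host, so you must measure the direction in your cells.

Begin by harvesting both genotypes while the protoplasts are healthy. Blot for the receptor, immunoprecipitating from equal total protein if it is faint. If the knockout has as much or more, this concern disappears. If it has less, the dim wells are confounded.

Now comes the decisive step. Return to wild-type cells and interfere with the partner while leaving it present. Transfect the receptor with a neutral plasmid, the normal co-receptor or a dominant-negative version. For BAK1, choose untagged D416N, which lacks kinase activity, and C408Y, which retains most of it but is defective in immunity. Check receptor abundance again and titrate its plasmid until the treatments match.

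Next, scale up, purify the receptor and run a gel. Image it with Pro-Q Diamond, followed by Sypro Ruby. For each receptor band, divide the phosphate signal by the protein signal, and express the result as a percentage of the neutral control. Include kinase-dead receptor to show background staining. If the variants reduce both luminescence and this ratio relative to normal co-receptor, you have evidence for a signalling role, though direct phosphate transfer and the order of events remain open.

Finally, test the variants on a ligand-triggered response in the same pathway, because constitutive activity may be a special case. And before saying that the knockout destabilises the receptor, measure its transcript and an unrelated membrane protein. Those cells might simply make such proteins badly.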